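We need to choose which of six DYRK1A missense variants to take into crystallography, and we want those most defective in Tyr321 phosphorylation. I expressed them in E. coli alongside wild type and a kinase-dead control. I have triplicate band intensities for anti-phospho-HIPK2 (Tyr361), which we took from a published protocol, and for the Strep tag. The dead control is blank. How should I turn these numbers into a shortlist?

A quick ranking would label every difference as a Tyr321 defect, when a variant might have changed only at other tyrosines. Your antibody binds bacterially produced DYRK1A-Y321F, whatever its pedigree suggests. The blank control offers no protection, since it has lost all autophosphorylation.

Before committing to crystals, grow wild type, kinase-dead and Y321F together and test candidate antibodies beside a general phosphotyrosine antibody. You need one that sees only wild type, with evidence that Y321F still phosphorylates itself elsewhere. Reblot the variants with that reagent, remove the kinase-dead background, divide by the Strep signal and rank them. Leave out ratios for variants whose tag is barely visible. If no antibody qualifies, compare the Tyr321 phosphopeptide by quantitative tandem mass spectrometry.

Your present numbers cannot be repaired by subtracting a Y321F value. That mutation may alter activity, and the off-site contribution in wild type is unknown. They can still flag variants with weak tyrosine autophosphorylation, so use them to decide which samples to examine first.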